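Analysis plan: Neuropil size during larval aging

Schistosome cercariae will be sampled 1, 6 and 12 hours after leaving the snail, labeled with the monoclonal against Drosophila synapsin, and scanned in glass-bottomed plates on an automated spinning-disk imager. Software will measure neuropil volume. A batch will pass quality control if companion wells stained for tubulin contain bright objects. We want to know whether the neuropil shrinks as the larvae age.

Neural fluorescence in cercariae depends on epitopes surviving permeabilization. Proteinase K, the customary way through the tegument, weakens synapsin labeling, which software could report as shrinkage. Even brief digestion often eliminates neural tubulin signal while flame cells remain bright, so the proposed quality check could pass damaged batches.

No sample will receive protease. Every age group will be fixed for 2 hours in 4% formaldehyde, rinsed in PBS with 0.3% Triton X-100, and permeabilized for 20 minutes in 1% SDS in PBS at room temperature. After rinsing and blocking, each antibody incubation will run overnight at 4 °C, with over 2 hours of washing between them.

Acceptance will instead require visible neuropil, head cords, commissures and both tail cords in freshly shed reference larvae. Volumes will then be compared across ages using identical imaging and threshold settings. Dim batches will not be rescued by digestion.

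The loss caused by protease has not been quantified, so no correction factor can make digested wells comparable. Splitting a spare sample between treatments would show its extent on our imager.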